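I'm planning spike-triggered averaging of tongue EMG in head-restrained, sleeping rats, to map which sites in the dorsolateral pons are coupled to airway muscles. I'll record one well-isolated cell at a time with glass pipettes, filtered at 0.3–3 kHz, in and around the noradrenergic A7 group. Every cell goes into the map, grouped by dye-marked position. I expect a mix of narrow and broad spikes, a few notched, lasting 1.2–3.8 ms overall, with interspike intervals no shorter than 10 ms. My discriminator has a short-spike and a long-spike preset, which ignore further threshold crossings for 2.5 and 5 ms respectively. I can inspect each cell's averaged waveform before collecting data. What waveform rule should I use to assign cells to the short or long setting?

Two numbers frame this choice. Your longest spike lasts 3.8 ms, and your shortest interval between spikes is 10 ms. The discriminator needs to stay blind until one spike has finished and be ready again before the next arrives.

Picture a very brief dead time. A notch or late phase could cross threshold again, so one spike would trigger twice. That would add a shifted copy of the EMG response to the average, smearing its latency and shape. Because broad spikes may cluster among the noradrenergic cells, the error could even look like an anatomical difference. The 2.5 ms preset leaves this possibility open for some cells.

Now lengthen the dead time. Beyond 3.8 ms, double counting should disappear, and nothing further changes until you approach 10 ms and begin losing real spikes. The 5 ms preset sits within that flat stretch, with 1.2 ms to spare on one side and 5 ms on the other.

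Does a narrow spike gain anything from the shorter setting? Its trigger still occurs at the first crossing, so timing is identical. The dead time applies to the discriminator, so it does not hide early EMG responses. Fast bursts would matter, but your stated intervals exclude them. Filter ringing could extend a waveform slightly, but it is unlikely to reach threshold after 5 ms in a well-isolated recording.

Sorting by averaged waveform could actually introduce mistakes, since averaging can blur an intermittent notch, and spike shape can change as the pipette drifts. You would be accepting that risk without recovering any additional spikes.

So use no waveform rule, and record every cell on the 5 ms setting. As each recording comes in, glance at its interval histogram for events between 5 and 10 ms, which would flag late retriggering, a second cell or unexpectedly fast firing. Provided your expected ranges hold, I am very confident in this choice.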